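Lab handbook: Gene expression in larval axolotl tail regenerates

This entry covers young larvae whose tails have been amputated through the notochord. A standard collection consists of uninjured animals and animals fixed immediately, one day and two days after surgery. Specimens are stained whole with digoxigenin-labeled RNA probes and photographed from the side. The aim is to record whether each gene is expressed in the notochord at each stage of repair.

Establish the working conditions on healed specimens. The notochord resists reagent entry unless it is cut open, so a protocol tuned to fresh stumps can make continuing expression seem to vanish as the wound closes. The times below rest on limited, qualitative Xenopus experience and need testing in axolotl.

1. **Titrate proteinase K on spare day-one and day-two tails.** Begin at 10 µg/mL and room temperature. Select a concentration and temperature that expose notochord signal without destroying the wound epithelium or blastema, because these are the samples most likely to fail.
2. **Digest healed tails for 15 minutes.** Reagents no longer have an open end through which to enter.
3. **Wash in PBS with 0.2% Tween for 10 minutes per change.** Use this together with the longer digestion and development, since their individual benefits are unknown.
4. **Leave specimens in BM Purple with levamisole for about 24 hours.** Stopping when fresh stumps look finished can leave healed ones falsely negative. Reduce the time if matched sense controls darken. Plentiful transcripts may also need less, and surface tissues may need no extensions.
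5. **Run fresh stumps under both routine and extended conditions.** They establish that the probe works. Saturation in the extended set is acceptable.
6. **Cut some uninjured tails after fixing them.** Fixed tissue cannot respond to injury, so antisense-specific signal reveals existing RNA. A sense control detects background but says nothing about failed entry.
7. **Check every apparent gain or loss independently.** Section first and then hybridize, or use a reporter if available. Sectioning after staining preserves the original bias. Quantitative RT-PCR gives a trend for the whole stump only.
8. **Record where signal is detected, without ranking stages by darkness.** Access may remain unequal even when every stage stains.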